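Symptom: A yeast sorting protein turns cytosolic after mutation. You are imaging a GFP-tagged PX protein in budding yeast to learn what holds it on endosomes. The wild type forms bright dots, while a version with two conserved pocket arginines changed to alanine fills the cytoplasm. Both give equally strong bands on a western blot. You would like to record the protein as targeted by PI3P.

Mutate each arginine separately, and test both mutants for lipid binding and co-immunoprecipitation with the PX domain's candidate endosomal partners. A double substitution can remove two functions despite normal expression. In mammalian TKS5, R42A eliminates detectable phosphoinositide binding yet mostly spares MT1-MMP association and endosomal recruitment. R93A mostly spares lipid binding but eliminates the other two.

Your residues need their own assignments. If one mutant loses only lipid binding, use its drop in endosomal intensity at matched expression to estimate the lipid contribution. Otherwise, report only that targeting requires an intact domain.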